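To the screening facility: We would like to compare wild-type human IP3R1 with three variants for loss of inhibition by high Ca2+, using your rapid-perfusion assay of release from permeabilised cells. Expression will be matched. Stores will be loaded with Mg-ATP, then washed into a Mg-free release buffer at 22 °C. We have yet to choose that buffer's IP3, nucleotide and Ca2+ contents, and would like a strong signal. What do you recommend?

Thank you for the details. We would avoid choosing the buffer for signal strength alone. That usually means saturating every enhancer, and an enhancer that also adjusts the response under test can, in excess, make normal and faulty proteins indistinguishable.

For this receptor, free ATP is such an enhancer. Your wash removes the Mg2+ that would bind most of it, so keeping ATP at the millimolar level used for loading would saturate the receptor. We might then report a defective variant as normal.

At the single-channel level, an inhibitory-site mutant can close just like wild type in 5 mM Mg-free ATP, yet remain more active above 10 µM Ca2+ in 100 µM ATP. Adjusting IP3 is no substitute for lowering ATP. That evidence is limited to one site, so we would check whether your variants do likewise in a release assay.

We propose loading as usual, washing thoroughly, and triggering release with 1 µM IP3 in 100 µM Na-ATP, close to its EC50. We would cover 0.05 to 300 µM free Ca2+, including 30 and 100 µM, with extra runs where wild-type release slows. A second set would use 5 mM ATP. Because ATP binds Ca2+, each set will need its own chelator calculation and its own measurement of free Ca2+.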